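Acid hydrolysis is meant to reveal which sugars make up a cellulose powder. Coarse, clumped grades can outlast the customary hour of swelling, probably because acid enters them slowly, so glucose reads low. Milling and longer swelling improve recovery.

Lysozyme is meant to digest bacterial walls during purification of envelope complexes. Applied only to intact cells, it probably misses sheltered wall, whose fragments carry unwanted proteins into the product. Digesting after detergent lysis helps. In both jobs, a treatment seems to miss whatever remains shut away.

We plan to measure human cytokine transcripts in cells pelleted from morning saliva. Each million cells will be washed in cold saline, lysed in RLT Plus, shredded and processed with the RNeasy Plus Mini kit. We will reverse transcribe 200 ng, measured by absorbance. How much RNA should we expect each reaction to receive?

This cleanup also acts only on exposed material, and what escapes it can travel with the product. Oral bacteria correspond to the dense cellulose, and their DNA to the unwanted proteins. Because DNA absorbs too, suspect less than 200 ng of RNA.

Sputum RNA retains bacterial DNA despite the eliminator column, probably because bacteria survive lysis. Unlike the envelope remedy, the fix is mechanical and comes early, since repeated DNase afterwards degrades RNA. Saliva needs its own validation.

1. Split a sample, adding 350–600 µL RLT Plus per million cells.
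2. Vortex one half for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.
3. Spin at 12,000 × g for 1 minute, then take both supernatants through the eliminator and RNA columns.
4. Run universal bacterial PCR without reverse transcription, including a no-template control. Adopt the beads if only the unbeaten half gives a band.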